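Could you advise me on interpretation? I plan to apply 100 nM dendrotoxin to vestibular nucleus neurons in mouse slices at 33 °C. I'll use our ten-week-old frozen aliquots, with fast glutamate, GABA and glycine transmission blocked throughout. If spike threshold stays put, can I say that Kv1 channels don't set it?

Most people would worry about altered transmitter release, but your blockers cover fast synaptic input. My concern is the gap between preparing a solution and relying on it, during which its original contents can dwindle unseen. Metabolite profiling can even get the direction of a change in the cofactor NADP wrong, probably because its forms decay and interconvert during extraction and storage.

Your gap is ten weeks, and feeble toxin would make working channels seem irrelevant. Dendrotoxin may lose potency within weeks despite recommended preparation and freezing. Nobody knows why, and the suggested four-week limit is only a precaution.

Before making your claim, repeat with fresh toxin, or show that this batch, through your tubing, lowers threshold in large cerebellar nuclear neurons. Expect only 1.5 to 4 mV there; your cells may differ. In both, bring interspike voltage back to its control value before comparing spikes.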